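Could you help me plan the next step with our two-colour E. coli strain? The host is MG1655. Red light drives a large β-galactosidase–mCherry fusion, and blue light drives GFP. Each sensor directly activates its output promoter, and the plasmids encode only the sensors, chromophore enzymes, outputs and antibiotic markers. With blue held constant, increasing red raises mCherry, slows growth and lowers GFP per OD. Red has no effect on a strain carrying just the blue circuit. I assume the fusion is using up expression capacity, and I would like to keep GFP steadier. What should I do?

Burden is the right working explanation. I would question that reading if either circuit contained a λ cI inverter, because the repressor peaks while that circuit's output is off and can depress an unrelated reporter. Your sensors activate their promoters directly, and nothing in the strain makes cI. Red off is therefore a fair low-load baseline, and there is no inverter to remove.

Go ahead with an ordinary burden titration. Keep blue fixed and step red from zero to saturation in independent cultures, including several dim settings. Record growth rate and both background-corrected fluorescence values per OD at a comparable growth stage. Divide GFP at each red level by GFP without red, and plot that fraction against mCherry. It should decline as the fusion accumulates, along with growth rate.

Decide how much GFP loss you can accept and use the highest red intensity that stays within it. If that setting is hard to hold, weaken the fusion's ribosome binding site or lower its copy number, then repeat the titration. GFP and growth should recover together as you make less fusion protein.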